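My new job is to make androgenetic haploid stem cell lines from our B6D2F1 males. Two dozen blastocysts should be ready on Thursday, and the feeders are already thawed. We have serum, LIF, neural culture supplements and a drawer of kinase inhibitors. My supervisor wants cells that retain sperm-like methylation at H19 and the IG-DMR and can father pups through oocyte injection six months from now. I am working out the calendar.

Take the serum away after passage one or two, and leave the inhibitors and LIF in. That goes on the calendar first, because the cultures will look healthy and nothing will prompt me to do it. If I let them stay in serum, the paternal marks will fade over later passages, and I cannot put them back.

Could I simply skip serum on Thursday? No, because the outgrowths would fail at passaging. So I'll remove the zonae and plate on feeders in DMEM, 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. The permanent medium, also over feeders, will be 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Both bottles get a2i (1.5 µM CGP77675 plus 3 µM CHIR99021), 1,000 U/mL LIF and penicillin/streptomycin.

Next I'll schedule regular haploid sorts and bisulfite sequencing of both regions, early on and again before injections. Total methylation won't tell me whether imprints survived. The supporting evidence is slim, so my own late samples will decide which lines we use.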